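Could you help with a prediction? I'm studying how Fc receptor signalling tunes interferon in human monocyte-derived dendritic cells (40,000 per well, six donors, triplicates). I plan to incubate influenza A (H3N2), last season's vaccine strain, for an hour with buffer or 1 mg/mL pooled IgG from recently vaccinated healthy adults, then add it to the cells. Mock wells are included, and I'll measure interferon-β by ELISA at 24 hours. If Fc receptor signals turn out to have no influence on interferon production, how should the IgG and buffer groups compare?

Let's ask what the IgG does during that hour before any cells are present. We want it to coat virions and engage Fc receptors, but these donors were recently vaccinated against this strain or a close relative. Their antibodies will bind haemagglutinin and block attachment or fusion, with no Fc signalling required.

Is there enough to matter? At 1 mg/mL we have roughly a tenfold dilution of serum IgG, and post-vaccination sera commonly neutralise at dilutions of a hundredfold or more. We should expect most infectivity to disappear. Monocyte-derived dendritic cells make interferon-β to influenza mainly when viral RNA reaches RIG-I inside infected cells, so we lose the stimulus itself. Mock wells cannot reveal that.

Could Fc-mediated uptake compensate? It may bring coated virions into endosomes, but neutralised particles largely stay there, and these cells lack the strong TLR7 response of plasmacytoid cells.

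So even with no influence of Fc signalling, we expect much less interferon-β with IgG than with buffer, possibly near mock levels. To isolate the Fc contribution, we should compare intact IgG with equimolar F(ab')₂ from the same pool, checking for matched infection by nucleoprotein staining. Alternatively, we can infect first and then engage the receptors with plate-bound irrelevant IgG.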